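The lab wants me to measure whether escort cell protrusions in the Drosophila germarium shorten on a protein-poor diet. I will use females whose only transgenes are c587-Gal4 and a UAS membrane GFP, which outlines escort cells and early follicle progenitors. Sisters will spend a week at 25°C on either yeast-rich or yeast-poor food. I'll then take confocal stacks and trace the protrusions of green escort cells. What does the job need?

Seeing c587 makes me think of cap cells. When this driver runs RNAi against piwi or Yb in the germarium, cap cells lose the protein even though they show no GFP. In that kind of experiment, I would have to stain for the target before saying which cells caused a phenotype.

My flies carry no hairpin, though. Gal4 is only supplying an outline, and the treatment is food given to the whole animal. There is no knockdown whose reach I need to map. Any faint driver activity in cap cells would just make a little GFP that I don't see, and I am making no claim that the diet acts only on green cells. I can use the label in the ordinary way.

Here is my plan.

1. I'll collect females of the same age and divide them at random among several vials of each food, with equal crowding and equal numbers of males.
2. I'll keep all vials at 25°C and change the food on the same schedule.
3. On day seven, I'll dissect and fix both groups together. I'll stain for GFP, for Vasa to show germ cells, and for DNA.
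4. I'll take stacks through whole germaria with the same optical settings and section spacing.
5. With the filenames coded, I'll select escort cells by their position along the anterior germarium, leaving out the follicle progenitors farther back. I'll trace each protrusion in three dimensions from cell body to tip and record the region, so that I compare matching positions.
6. I'll average within each female and then compare diets, allowing for shared vials. Protrusions from one fly are not independent replicates.

The result will describe how escort cell shape responds to diet, which is what I was asked for. I'll set up the vials and trace from the GFP as planned.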